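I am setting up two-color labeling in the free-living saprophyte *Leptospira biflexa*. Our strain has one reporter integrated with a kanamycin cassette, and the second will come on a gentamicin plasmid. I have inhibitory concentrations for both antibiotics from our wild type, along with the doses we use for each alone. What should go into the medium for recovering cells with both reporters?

Base the gentamicin dose on the kanamycin-marked strain you will transform. Wild-type values miss any protection supplied by the resident marker. In *Borrelia burgdorferi*, the PflgB-aphI kanamycin cassette can raise the gentamicin minimum inhibitory concentration (MIC) roughly fourfold. Untransformed cells then grow at the standard 40 µg/mL, and selection needs at least 80 µg/mL. Whether your cassette does this in *Leptospira* needs checking, and those doses should not be borrowed.

Prepare duplicate twofold gentamicin dilutions spanning your usual dose. Inoculate equal numbers of the marked parent, the wild type, and a strain carrying the incoming marker, using your normal medium and temperature. Read growth once drug-free wells are well grown, and again several days later.

Choose a concentration at or above the parent's MIC and well below the resistant strain's, keeping kanamycin unchanged. Twice the parent's MIC is a sensible but unvalidated starting point. Recheck it on plates if you select there, carry a no-DNA control at equal density through the whole incubation, and verify the plasmid by PCR.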